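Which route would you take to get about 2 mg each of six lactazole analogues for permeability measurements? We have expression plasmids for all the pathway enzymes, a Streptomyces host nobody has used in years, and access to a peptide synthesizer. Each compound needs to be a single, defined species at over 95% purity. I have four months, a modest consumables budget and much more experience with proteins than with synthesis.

I'd make the precursors in E. coli and convert them with purified enzymes. That suits your skills and lets one set of reagents serve all six analogues. The main risk is scale, so take the parent through to a weighed product by week six.

Two milligrams is roughly 1.4 µmol. Assuming 25% overall yield, allow about 6 µmol of each precursor, expressed as a cleavable solubility fusion. At 50 µM substrate and 1 to 2 µM enzymes, that means 120 mL and roughly 5 to 25 mg of each enzyme per analogue, so check expression yields early.

Optimize in 50 µL reactions, starting around pH 8 and 25 °C with 5 mM ATP and 10 mM magnesium. LazB is the likeliest bottleneck, and needs glutamate plus compatible tRNA and glutamyl-tRNA synthetase. Use the Streptomyces versions, transcribing the tRNA yourself to save money. Start with all the enzymes together, because dehydration and ring closure probably compete. With the parent, adding the macrocyclase LazC last lets an extra serine dehydrate, while adding it with LazB after azole formation leaves one unreacted. Screen all six and a few spares by LC-MS before scaling up, checking 18 Da either side of each target mass. Simplified analogues can also mature well in two stages, so try azoles first, then LazB and LazC together, for any that are messy.

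Spend months two and three on production, leaving the fourth for repeats. Extract both the liquid and any precipitate, clean up on C18, and finish by semipreparative HPLC. Confirm purity on a second column chemistry and identity by accurate mass and MS/MS. Proton NMR helps expose isomers and can quantify your stocks. Avoid thiols during workup, since they add to dehydroalanines.

If enzyme supply fails the week-six test, switch to Streptomyces. Fermentation scales cheaply, but titres can vary sharply between analogues, so revive the strain and start the parent construct now. Chemical synthesis is better for analogues the enzymes reject, but I'd want a collaborator to make the pyridine and azole building blocks. Your synthesizer is most useful for precursors containing unnatural residues.

Before scaling anything, ask what the assay actually consumes. PAMPA or Caco-2 with LC-MS detection usually needs well under 0.5 mg, which could cut production fourfold.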